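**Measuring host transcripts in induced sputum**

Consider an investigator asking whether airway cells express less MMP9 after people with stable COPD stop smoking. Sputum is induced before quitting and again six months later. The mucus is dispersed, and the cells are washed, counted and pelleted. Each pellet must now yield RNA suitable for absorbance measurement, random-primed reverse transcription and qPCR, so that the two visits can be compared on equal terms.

Such pellets contain bacteria as well as human cells. A genomic DNA removal column captures only released DNA, and some bacteria probably stay intact in lysis buffer. Ordinary homogenisation therefore leaves bacterial DNA in the eluate, where it is counted as RNA and may compete for reverse transcription reagents. Repeated DNase digestion clears it at the expense of RNA quality.

The remedy is mechanical disruption ahead of DNA removal. About one million cells are vortexed for 5 minutes in 350–600 µL of Buffer RLT Plus with a mixture of 0.5 and 1.0 mm ceramic beads. After 1 minute at 12,000 × g, the supernatant goes onto the RNeasy Plus gDNA eliminator column, and RNA is purified from the flow-through without DNase. Both components matter: large glass beads leave some DNA, as do small beads followed by TRIzol extraction.

Because the evidence is slim, each laboratory should compare portions extracted with and without beads. Success means no band when untranscribed RNA is amplified with universal bacterial primers, alongside a clean no-template control.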